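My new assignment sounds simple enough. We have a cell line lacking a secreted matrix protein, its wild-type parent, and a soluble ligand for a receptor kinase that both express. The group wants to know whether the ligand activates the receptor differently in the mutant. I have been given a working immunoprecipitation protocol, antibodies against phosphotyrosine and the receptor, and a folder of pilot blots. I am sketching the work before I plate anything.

Which receptors can actually respond? Only those on the plasma membrane, while my antibody will pull down the internal ones too. The mutant could make a normal amount of receptor and display less of it. Phospho/total would then understate how strongly the accessible receptors respond, and might even look normal. With more on display, it would overstate their response. The essential addition is therefore a count of what is on the surface when ligand arrives.

1. I'll plate three matched sets per genotype, for vehicle, ligand and labeling. The labeling set stays unstimulated, since activation can draw receptor inside.
2. From the first two, I'll precipitate the receptor, take phosphotyrosine over receptor, and subtract vehicle to get R.
3. I'll expose the third set to a biotin reagent that cannot cross membranes, then quench, lyse and pull down with streptavidin.
4. Captured receptor over captured transferrin receptor gives me S. Receptor in equally loaded input gives me T.
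5. I'll set wild type to one within each experiment, work out R × T/S, and only then average. If T hasn't moved, R/S will do.
6. I'll plot R, S and that result side by side, so readers see both net phosphorylation and activation per accessible receptor.

To trust S, I need an empty no-biotin lane, no cytosolic marker in the pulldown, and a loading control that ignores genotype. I should probe for any coreceptor as well, because its availability could help explain a difference.

If something changes, I'll put the matrix protein back and see whether surface level and activation both recover. Rebuilding the system in unrelated cells would test the need for tissue-specific factors. I also want a downstream readout, which may well follow R.

This remains an index that assumes phosphorylation is proportional to the initial surface pool. It wouldn't suit a receptor activated inside the cell. It has had little testing across receptors, so I'll let my own labeling tell me whether ours moves.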